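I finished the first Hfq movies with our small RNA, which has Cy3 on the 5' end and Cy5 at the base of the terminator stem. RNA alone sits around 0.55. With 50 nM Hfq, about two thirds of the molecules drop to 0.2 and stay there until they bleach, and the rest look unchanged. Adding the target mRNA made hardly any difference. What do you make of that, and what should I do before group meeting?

That looks like a real result: Hfq probably binds stably and holds the 5' end away from the base of the terminator. The unchanged third could be unbound, misfolded or missing the U-rich tail that Hfq grips. The target may pair without moving your dyes, so you can't yet say it doesn't bind.

Before group meeting, confirm that 0.2 sits above your donor-only peak and that Cy5 still lights up under red excitation. Then titrate Hfq from about 1 to 200 nM, stating whether that's hexamer. A plateau at two thirds points to an incompetent RNA fraction, so try refolding. Run a native gel with RNA, Hfq and target to check pairing.

Show the three histograms with molecule counts and a few traces, and give the bound lifetime as a lower limit set by bleaching. If you later want to claim that the 5' arm stays extended, first try Cy5 about four and eight base pairs up the stem, since the end could loop back somewhere your current acceptor misses.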